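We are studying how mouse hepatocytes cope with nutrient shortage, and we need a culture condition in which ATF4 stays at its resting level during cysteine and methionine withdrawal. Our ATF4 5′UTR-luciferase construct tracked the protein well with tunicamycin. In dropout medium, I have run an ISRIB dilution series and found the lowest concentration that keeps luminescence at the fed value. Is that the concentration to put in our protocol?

Choose it from an ATF4 blot of starved hepatocytes. With these amino acids missing, ISRIB can silence the reporter's response while the endogenous protein falls only partway. The reporter responds relatively weakly to starvation, so reaching baseline says less than it did with tunicamycin. The evidence is from HEK293T cells at one dose, with readouts taken at different times, so you will have to measure any gap in mouse cells.

Repeat the series in fed and dropout medium, including vehicle, and collect light readings and protein at the same hour. Add tunicamycin with and without ISRIB. Look at fold induction first, then work out (S − I)/(S − U) separately for each assay, where S is starved, I is starved with drug, and U is fed. Don't trust a ratio whose denominator is close to the noise.

If tunicamycin is blocked but a starvation band persists, your compound is active. See whether the band plateaus as the dose rises. If it levels off above the fed value, describe the condition as partial ATF4 suppression.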